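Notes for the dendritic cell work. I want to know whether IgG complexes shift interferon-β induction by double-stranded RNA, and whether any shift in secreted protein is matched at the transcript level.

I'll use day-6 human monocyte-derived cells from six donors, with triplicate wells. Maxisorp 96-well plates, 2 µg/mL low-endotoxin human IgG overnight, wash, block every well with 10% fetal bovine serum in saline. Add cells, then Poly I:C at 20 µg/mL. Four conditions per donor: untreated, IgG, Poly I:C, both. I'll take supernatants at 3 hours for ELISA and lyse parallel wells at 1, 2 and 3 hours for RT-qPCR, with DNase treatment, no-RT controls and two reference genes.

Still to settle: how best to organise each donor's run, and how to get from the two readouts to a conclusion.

Coated IgG works by clustering Fcγ receptors on myeloid cells, and your cells suit the method because they express FcγRIIa and respond to poly I:C. A surface cannot be internalised, so it may signal for longer than suspended complexes. That limits generalisation, but it remains a reasonable model of deposited complexes, and blocking every well keeps the comparison fair.

Three hours is early for secreted protein, but interferon-β is induced quickly, and early sampling limits feedback. Just confirm with the first donor that poly I:C alone reads comfortably above the ELISA's quantification limit.

The plan is sound. Run all four conditions from one cell suspension per donor, with a separate plate for each harvest and identical intervals between seeding and stimulation. Take the 3-hour supernatant and RNA from the same wells if possible, and keep each donor on one assay plate. Average the triplicates, then compare both stimuli against poly I:C alone within donors, using log concentration and ΔCt, with IgG alone checking for baseline effects. A transcript shift preceding or accompanying a similar protein shift supports regulation of mRNA abundance, through synthesis or stability. A protein shift with clearly unchanged transcripts throughout suggests translation, secretion or consumption.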